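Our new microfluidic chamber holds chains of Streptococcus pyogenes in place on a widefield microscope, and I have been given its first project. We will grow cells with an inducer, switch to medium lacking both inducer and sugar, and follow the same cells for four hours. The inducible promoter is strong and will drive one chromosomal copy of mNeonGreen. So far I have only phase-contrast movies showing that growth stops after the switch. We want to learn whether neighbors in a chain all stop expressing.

Following the same cells gives me each one's starting brightness, but only if I can see it. The chamber does nothing to improve a faint reporter, and longer exposures in a movie would add bleaching and light damage.

That rules out my first thought, the standard ASV degradation tag. In this species it makes single-copy mNeonGreen nearly invisible by widefield. Leaving the protein untagged is little help either, because arrested cells no longer dilute it. The useful option is LDD. Despite its reputation as a non-degradable control, it clears about half the reporter in three hours here while leaving cells easy to see.

My order of work will be as follows.

1. I will join codon-optimized mNeonGreen to the organism's own complete ssrA tag, change the final three residues to LDD and add a stop. Untagged and promoterless versions will occupy the same locus.
2. I will perfuse low-autofluorescence, RPMI-based defined medium and try about 300 ms at 100×. Induced cells must be clearly brighter than promoterless ones. Support for LDD comes from one strain and promoter, so this check decides whether I continue.
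3. After confirming susceptibility, I will give growing cells 100 µg/mL spectinomycin, with water in a parallel channel. From background-subtracted signal I will obtain k = −ln(F(t)/F(0))/t and half-life = ln(2)/k. Fields photographed only at the beginning and end will help reveal bleaching.
4. I will image before the switch, at arrest and every hour afterward. Complete shutdown with unchanged exponential decay should remove about a fifth of the signal in one hour and three-fifths in four.
5. I will block translation in another channel at arrest and compare the distributions of F(t)/F(0). A persistently bright neighbor suggests continued expression only if it fades less than the blocked cells do.

This can reveal differences lasting hours. However often I take frames, LDD will not tell me which neighbor stopped a few minutes earlier.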